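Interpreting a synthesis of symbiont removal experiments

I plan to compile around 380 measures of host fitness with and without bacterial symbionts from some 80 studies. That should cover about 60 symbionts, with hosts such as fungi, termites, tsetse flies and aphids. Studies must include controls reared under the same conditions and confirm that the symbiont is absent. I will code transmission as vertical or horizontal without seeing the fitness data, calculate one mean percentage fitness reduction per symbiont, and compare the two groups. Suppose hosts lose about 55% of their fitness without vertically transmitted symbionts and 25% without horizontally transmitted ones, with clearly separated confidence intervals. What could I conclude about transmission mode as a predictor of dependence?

I start by picturing what the host goes through. An aphid born with its symbiont has to be cured, usually with antibiotics or heat, whereas a host that acquires its partner from the environment can often simply be raised without it. The aphid might feed less and suffer direct stress during treatment, which could exaggerate the cost of losing vertical symbionts. But that stress generally fades, while the shortage of essential amino acids persists through growth and reproduction, when fitness is measured. Treatment would need to cost an extra 30 percentage points on average to explain the gap. That seems unlikely, and confirmed absence and matched rearing support reading the loss as mostly real.

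I also wonder whether I am counting one evolutionary event many times. Related hosts can inherit both their transmission mode and their dependence, so 60 symbionts amount to fewer than 60 independent observations, even after averaging within each. To create the whole difference, though, a few lineages would have to dominate the comparison. An aphid running short of amino acids and a tsetse fly running short of B vitamins acquired their partners separately, and the collection extends as far as fungi. With that breadth, I expect shared ancestry to widen the intervals and perhaps shrink the gap without erasing it. A model including host and symbiont relatedness would show by how much.

I would conclude that transmission mode is a useful predictor of dependence across the associations studied: hosts lose about 30 percentage points more fitness, roughly twice as much, when deprived of vertically transmitted symbionts. That is an average under the rearing conditions tested, and hosts of horizontal symbionts still benefit appreciably. It fits the idea that inheritance favours dependence, but it does not establish which came first, since dependence also favours reliable inheritance.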